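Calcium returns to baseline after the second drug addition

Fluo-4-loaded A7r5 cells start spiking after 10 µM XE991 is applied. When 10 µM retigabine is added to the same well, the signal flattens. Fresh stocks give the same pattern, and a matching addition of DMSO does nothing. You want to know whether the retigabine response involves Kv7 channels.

XE991 potency depends on the subunit. Your dose suppresses most Kv7.4 current, leaving retigabine little to recover, but only about half of Kv7.5-containing current, which retigabine can boost above its resting level. Flattening therefore need not indicate an off-target effect.

Find which subunit predominates using qPCR. Patch the cells to measure the fraction XE991 removes and how much retigabine returns. Increase the blocker until the current is nearly gone, then repeat the imaging. Look elsewhere if the response survives. Not every lab sees this rescue, so confirm it in your stock.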